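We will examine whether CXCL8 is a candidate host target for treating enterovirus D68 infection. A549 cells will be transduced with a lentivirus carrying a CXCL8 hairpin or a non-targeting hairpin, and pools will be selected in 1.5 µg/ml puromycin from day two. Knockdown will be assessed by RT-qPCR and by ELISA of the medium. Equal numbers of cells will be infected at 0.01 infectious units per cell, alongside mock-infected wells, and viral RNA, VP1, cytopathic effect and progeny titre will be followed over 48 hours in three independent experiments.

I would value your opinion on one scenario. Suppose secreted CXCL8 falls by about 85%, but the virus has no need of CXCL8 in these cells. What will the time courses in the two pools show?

The two pools should show essentially the same time courses. Viral RNA and progeny titre will rise together, VP1 will appear at similar times and intensities, and cytopathic effect will develop at the same pace, within the scatter of three experiments. Mock-infected monolayers should remain intact. The clear difference will be in CXCL8 itself, which infection may induce in both pools but which should stay much lower in the knockdown.

The low inoculum makes this a sensitive comparison. Only about 1% of cells are infected initially, so growth over 48 hours reflects several rounds of replication, and a modest effect on each round would accumulate. If the virus does not need CXCL8, there is no such deficit to accumulate. Nor should lowering CXCL8 appreciably help the virus, since its main defensive role is recruiting neutrophils, which these cultures lack.

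I did consider whether making the pools could itself separate the curves, because transduction, hairpin expression and puromycin can all stress cells. To do so, they would have to affect one pool more than the other. Both receive a hairpin vector and the same selection, pooling averages out integration sites, and equal cell numbers are infected. An off-target effect peculiar to the CXCL8 hairpin would not be shared, but it would have to alter something that limits viral growth, and nothing here suggests that. It would be worth testing if the curves diverged, but it is no reason to predict that they will.

The design should therefore return a correct negative in your scenario. Overlapping curves, with knockdown confirmed by RT-qPCR and ELISA, would mean that removing about 85% of secreted CXCL8 does not restrict enterovirus D68 in A549 cells, and would give no support to CXCL8 as an antiviral target in this model.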